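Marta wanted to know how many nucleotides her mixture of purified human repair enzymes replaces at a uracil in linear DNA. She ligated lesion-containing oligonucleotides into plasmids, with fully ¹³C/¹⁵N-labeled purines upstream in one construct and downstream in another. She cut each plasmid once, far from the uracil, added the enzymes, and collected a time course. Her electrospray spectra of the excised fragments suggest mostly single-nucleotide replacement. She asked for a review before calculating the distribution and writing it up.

A plasmid sealed by ligase in a tube is relaxed, and closed circles can be repaired differently according to their supercoiling. In Xenopus egg extract, relaxed circles can conceal most patches longer than two nucleotides. The evidence is narrow, but anyone drawing general conclusions from such circles should compare them with a gyrase-treated portion.

Marta, however, cut her plasmids before repair, and her question concerns linear DNA. Its free ends rotate, so it cannot retain supercoils. Any that gyrase introduced would vanish at the cut. Her substrate matches her question, and she should proceed with the ordinary analysis.

1. She should use the time course to choose a sample in which repair is complete, so that leftover substrate is not mistaken for product.
2. She should convert each negative-ion peak using mass = charge × (m/z + 1.008), taking the charge as a positive number.
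3. She should assign products relative to the unrepaired fragment. Exchanging U for T adds 14 Da, and each heavy purine replaced removes about 15 Da. A gain of 14 Da therefore means that no label was lost, while a net loss of about 1 Da means that one labeled neighbor was replaced too.
4. She should divide each product's peak height by the summed heights of all repair products from that construct. Any product that has lost every label gives only a minimum length.
5. She should read the two constructs together. If the upstream labels remain, products that also retain their downstream labels can be counted as single-nucleotide patches.
6. She should report the distribution with the flanking sequence and enzyme concentrations, stating that the DNA was linear.

If those calculations bear out her first impression, she can conclude that this mixture mostly replaces one nucleotide on this substrate. No supercoiling experiment is needed.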